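A flat fluorescence trace could fool me into thinking that an enzyme skips a step. With a fluorescent ATP analog, a shape change can brighten the signal while departing product dims it at the same rate. That cancellation probably explains why some real steps go unseen.

My other reading concerns a resistance gene that relieves yellowing in virus-infected plants but hardly affects leaf curling. A combined symptom grade stays high and undersells the protection. Both readouts bundle something that changes with something that opposes it or fails to follow.

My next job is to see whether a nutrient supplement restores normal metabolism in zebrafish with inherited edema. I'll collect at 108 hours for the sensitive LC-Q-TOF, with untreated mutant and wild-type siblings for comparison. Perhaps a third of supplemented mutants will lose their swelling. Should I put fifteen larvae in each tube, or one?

Fifteen would bundle responders with nonresponders. Larvae that stay swollen could dominate the profile as curling dominates the grade, with no need for an opposing signal like the enzyme's. Full rescue in a few would read as feeble rescue overall, and I might abandon a useful supplement.

I'll favor singles, since one larva can yield as many features after filtering as ten. Not every lab finds this, so I'll first try one, two and ten here. Assuming that coverage survives, I'll score each animal, extract it in 500 µL of 80% isopropanol, and run twelve per condition, including recovered and swollen fish. Only the technical reference gets pooled.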